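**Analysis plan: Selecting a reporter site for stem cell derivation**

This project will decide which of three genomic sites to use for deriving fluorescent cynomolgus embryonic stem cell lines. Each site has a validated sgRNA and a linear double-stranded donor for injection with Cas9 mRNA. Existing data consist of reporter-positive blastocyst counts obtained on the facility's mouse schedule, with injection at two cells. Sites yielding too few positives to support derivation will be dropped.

No site will be rejected on the existing counts. Although 2-cell injection helps in mice, it probably understates achievable cynomolgus yield, and waiting until four cells would likely worsen this.

We will retest each site by injecting two-pronuclear zygotes. To limit competing end joining, we will add CasRx mRNA (100 ng/µl) and three POLQ guides (50 ng/µl each), with control-guide siblings across at least three collections. Sites will be ranked by junction-verified positive blastocysts per injected embryo. Because timing evidence is limited, later injection remains eligible, but only if it surpasses zygotes run in parallel.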